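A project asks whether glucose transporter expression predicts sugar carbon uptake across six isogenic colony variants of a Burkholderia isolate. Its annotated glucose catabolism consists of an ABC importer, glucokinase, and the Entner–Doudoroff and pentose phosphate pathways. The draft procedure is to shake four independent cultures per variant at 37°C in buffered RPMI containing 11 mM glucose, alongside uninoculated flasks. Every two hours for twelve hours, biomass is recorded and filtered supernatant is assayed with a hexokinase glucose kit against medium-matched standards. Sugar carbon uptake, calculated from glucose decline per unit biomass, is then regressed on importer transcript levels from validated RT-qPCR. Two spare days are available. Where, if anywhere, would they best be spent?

Uninoculated flasks account for evaporation and abiotic glucose loss, medium-matched standards handle interference from RPMI, and four independent cultures with validated RT-qPCR provide reasonable replication. The hexokinase assay should therefore report glucose disappearance accurately. The difficulty is that glucose can disappear in two ways, only one of which necessarily carries carbon into the cell.

Many Burkholderia oxidize glucose in the periplasm to gluconate and then 2-ketogluconate. These products can accumulate in the medium or enter later through their own transporters, and the kit detects neither. Oxidized glucose would count as uptake even while all six carbons remained outside. The listed annotation does not exclude this, since the membrane dehydrogenases may be filed under respiration or given generic names. Shaken cultures with 11 mM glucose offer favorable conditions for oxidation, and buffering could conceal the resulting acid.

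A constant oxidized fraction would merely rescale the regression. However, colony variants can differ widely in regulation despite a shared genetic background, and oxidation can change with growth phase. A strongly oxidizing variant could appear to have the greatest uptake while expressing little importer, and with only six variants, it could determine the slope. Testing one representative variant would miss this, as could testing only the endpoint, when the acids may have been consumed.

The two days are best spent measuring gluconate and 2-ketogluconate in early, middle and late supernatants from all six variants, using chromatography with authentic standards. The planned sampling already produces suitable filtrates. If both acids are negligible relative to the glucose lost, the original calculation can stand as a measure of net sugar carbon uptake. If they accumulate, they should be measured across the time course, and uptake should be recalculated as glucose carbon lost minus carbon remaining in the two acids, per unit biomass. That corrected value, which includes any carbon imported as acid, is then the quantity to regress on importer transcript levels.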